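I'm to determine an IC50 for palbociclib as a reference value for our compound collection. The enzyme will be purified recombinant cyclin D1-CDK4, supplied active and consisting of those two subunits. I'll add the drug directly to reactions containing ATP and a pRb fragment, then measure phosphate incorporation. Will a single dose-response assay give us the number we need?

Palbociclib with cyclin D1-CDK4 makes me pause, because there is a setting where that pairing misleads. When serum-restimulated HCT116 K7AS cells are treated and their complexes are then precipitated, activity persists in the cyclin D1 pull-down while falling in the p21 pull-down. That concerns complexes recovered from treated cells. My tube holds one defined enzyme with no p21, and the drug is present while catalysis takes place. The reaction rate reports inhibition directly, so the ordinary assay is right.

1. I'll titrate the enzyme and run a time course, choosing conditions where product accumulates linearly and less than about a tenth of the substrate is used. I'll keep the enzyme concentration well below the expected IC50 so that binding doesn't deplete the drug.
2. I'll fix ATP near its Km and record the concentration, since palbociclib competes with ATP and the IC50 depends on it.
3. I'll prepare ten threefold dilutions starting at 1 µM, with equal DMSO in every well. Vehicle wells will define full activity, and wells without enzyme will define background.
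4. I'll preincubate enzyme and drug for a fixed time, start the reactions with ATP and substrate, and stop them within the linear range.
5. I'll calculate percent activity as 100 × (sample − background) / (vehicle − background), then fit a four-parameter logistic curve against log concentration. If either plateau is missing, I'll extend the series.
6. I'll repeat the assay on three days with fresh dilutions and take the geometric mean of the fitted values.

This question needs no second pull-down or lysate blot. I'll run the standard curve and report a biochemical IC50, together with the ATP and enzyme concentrations.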